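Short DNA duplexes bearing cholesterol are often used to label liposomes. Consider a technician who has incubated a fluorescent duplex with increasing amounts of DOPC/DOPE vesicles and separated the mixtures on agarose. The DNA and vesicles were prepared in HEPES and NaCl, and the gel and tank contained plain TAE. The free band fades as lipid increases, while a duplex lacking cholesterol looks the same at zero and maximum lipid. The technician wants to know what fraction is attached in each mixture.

Most people would begin by measuring the loss of the free band, and here that is correct. Draw equal boxes around the free-band position in each lane of an unsaturated image and subtract the local background. Calculate the bound fraction as 1 − I/I₀, with I measured in the presence of lipid and I₀ in its absence. Then plot that fraction against lipid concentration.

This reading can mislead when magnesium is present, as it usually is at 10–15 mM in DNA origami work. The ion links DNA to zwitterionic lipids and makes unanchored structures appear bound. In that case, it must be removed from the sample, vesicles, gel and tank, with about 500 mM NaCl in the sample to preserve folding.

None of the technician's solutions contains magnesium, so these bridges cannot form and the existing gel can be quantified directly. Experience with vesicle gels is mixed across laboratories, so check an unanchored control in each new system. Here it is unaffected by lipid, and the attachment can be attributed to cholesterol.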